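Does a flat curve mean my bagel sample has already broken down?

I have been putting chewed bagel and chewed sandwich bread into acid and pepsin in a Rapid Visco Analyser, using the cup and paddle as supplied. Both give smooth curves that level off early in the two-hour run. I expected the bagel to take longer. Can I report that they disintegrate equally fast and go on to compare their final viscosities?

You can't tell yet. An intact bolus being carried around by the paddle can also give a smooth curve, because the plain wall offers nothing to tear it against. The final viscosity would then be unreliable too. Stop a run after it levels off and look.

For chewed samples, repeat the measurements with baffles. Attach three 1 × 1 × 50 mm plastic ribs vertically inside the cup, evenly spaced, and keep your normal paddle. The remaining gap of about 1 mm forces the lump against stationary edges. Check that the paddle clears them, that they withstand warm acid and that the bolus really disperses, as this design isn't proven for every food.

Log every second and leave smoothing off. You should now see short spikes, probably from pieces over about 2 mm getting caught. The food whose spikes end earlier probably disintegrates faster, and wet sieving lets you check what remains. Compare thickness separately, using the final baseline at equal solids and speed. Report those values as comparative, since the ribs change the calibrated geometry.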